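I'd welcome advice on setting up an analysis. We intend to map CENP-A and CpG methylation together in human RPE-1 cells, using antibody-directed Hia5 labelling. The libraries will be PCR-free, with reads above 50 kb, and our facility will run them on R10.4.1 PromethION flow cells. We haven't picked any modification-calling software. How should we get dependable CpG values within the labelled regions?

Losing the marks during library preparation is the common worry, but you have no amplification step to erase them.

The harder matter is that two chemical changes will pass through the sensor together. Accuracy measured on each one alone says little about that case, since the mixture can produce signals that a trained model has probably never encountered.

For you, the overlap falls in CENP-A chromatin, where the added 6mA is densest. Errors in either direction could distort the local dip in CpG methylation that you would expect there. This is only a suspicion for your flow cells, because the evidence is limited to one model on the older chemistry.

On R9.4.1, Megalodon's joint all-context model loses much of its CpG accuracy when 6mA is present, while hidden Markov model callers remain accurate even without modelling it. The recipe there is Nanopolish or nanoHiMe for CpGs, with 6mA called separately in windows of about 50 bp. Those R9.4.1 signal models don't transfer to R10, so test your candidate, such as Dorado, before relying on it.

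Amplify some genomic DNA to remove its marks, and divide it four ways: untreated, M.SssI alone, Hia5 alone, and both enzymes. Sequence all four on your flow cells. Measure how well the CpG calls separate M.SssI from untreated DNA, and then doubly treated from Hia5-only DNA. A suitable caller should do about equally well on both pairs. If yours doesn't, test another, or use R9.4.1 with the recipe above if you can obtain it.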